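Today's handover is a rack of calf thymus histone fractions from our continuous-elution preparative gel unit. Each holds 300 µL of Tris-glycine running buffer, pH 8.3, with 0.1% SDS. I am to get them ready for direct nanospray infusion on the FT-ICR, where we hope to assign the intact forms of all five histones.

These fractions form as proteins run off the gel into alkaline running buffer, so chemically they resemble gel-slice eluates. I should expect the same trouble from acetone precipitation: H1 may vanish, and other histones may acquire +98 Da satellites, probably from acetone condensing in base. High resolution cannot undo an adduct, and chilling or hurrying will not dependably prevent one.

Trichloroacetic acid at about 25% should preserve H1 and give a pellet that goes back into solution. For 300 µL, that means slowly mixing in 100 µL of 100% (w/v) stock. I will allow 30 minutes on ice, then pellet at 10,000 × g for 10 minutes at 4 °C. Two brief washes with 500 µL of cold acetone should be safer once the pellet is acidic. Air-drying, dissolving in water and vacuum-drying will clear the acetone before I add spray solvent.

I am extrapolating to this apparatus, so a histone standard in running buffer goes first. I want to see H1 and no ladder absent from the untreated material.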